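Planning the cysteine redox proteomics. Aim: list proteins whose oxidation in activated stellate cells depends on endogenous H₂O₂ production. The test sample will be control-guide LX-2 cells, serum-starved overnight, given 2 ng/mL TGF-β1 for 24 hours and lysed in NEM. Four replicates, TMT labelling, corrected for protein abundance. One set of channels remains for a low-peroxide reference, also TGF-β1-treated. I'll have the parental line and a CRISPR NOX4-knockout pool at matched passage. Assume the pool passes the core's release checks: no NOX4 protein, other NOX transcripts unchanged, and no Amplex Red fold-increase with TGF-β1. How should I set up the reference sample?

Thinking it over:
The knockout pool is the tempting reference, since untouched parental cells would make as much peroxide as my test sample. Its editing history is no great worry, because the control guide and matched passage cover that, and pooling avoids clonal quirks. Residual NOX4 and a transcriptional rise in another NOX are answered by the release checks.

What those checks don't establish is that peroxide is actually low. No fold-increase with TGF-β1 only compares the pool with itself. By harvest, these cells will have spent weeks without NOX4, long enough for mitochondrial output, glutathione and peroxiredoxin capacity to settle at new levels. A raised baseline that no longer responds would pass the same test. That adaptation is only a risk, but it could shrink or reverse my ratios, and I have no spare channels to expose it.

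Then there are the 24 hours of treatment. NOX4 helps drive TGF-β1 activation in stellate cells, so the pool may never reach the same state. Abundance correction handles having less collagen, but not the altered cysteine oxidation that comes with a different secretory load or metabolism. And my question concerns endogenous peroxide generally, of which NOX4 is just one source. I would do better to let identical cells activate and remove peroxide late.

How to remove it matters too. DPI hits many flavoproteins, and N-acetylcysteine changes thiol chemistry directly. Catalase is specific, and its PEGylated form enters cells, although it may reach some compartments poorly. A few hours should let cellular reductases reverse dynamic oxidations without undoing activation, at the price of missing stable ones.

So the reference will be control-guide cells, starved and stimulated alongside the test, with PEG-catalase for the final four hours and identical NEM lysis. Before labelling, I'll confirm in sister wells that intracellular peroxiredoxin oxidation falls, since Amplex Red would drop from extracellular catalase alone. I'm reasonably sure this is the better use of those channels, with incomplete scavenging the main uncertainty.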